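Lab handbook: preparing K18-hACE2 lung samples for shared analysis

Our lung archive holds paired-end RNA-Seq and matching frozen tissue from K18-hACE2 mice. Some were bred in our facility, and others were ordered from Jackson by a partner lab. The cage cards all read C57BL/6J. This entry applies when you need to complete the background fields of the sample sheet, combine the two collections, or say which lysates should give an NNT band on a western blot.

1. Establish the Nnt genotype of every mouse, including direct purchases. C57BL/6J has a loss-of-function deletion, but this line was founded on C57BL/6J × SJL/J. Entire purchased cohorts can carry an intact allele, and backcrossed colonies may be mixed. Only offspring of two verified homozygotes are exempt.

2. Extract exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion and serves as the expression control. Confirm that your exon 9 lies inside the deletion, because numbering varies.

3. Search each mouse's raw reads for exact 31-base matches to each exon with BBDuk, counting a pair once if either mate matches. Gene counts mislead because the deleted allele is transcribed and the standard reference is C57BL/6J.

4. Call an intact allele when both exons have clear support. Provisionally call homozygous deletion when exon 2 is ample and exon 9 is absent. Enter "unknown" when both are scarce, since shallow data can hide an allele.

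5. Check every zero. Multiply the exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for a heterozygote. Accept the zero only if the result comfortably exceeds five.

6. Confirm borderline calls and zygosity with PCR for both alleles, because exon 9 reads do not establish copy number.

7. Record genotype separately from supplier and breeding history. An intact allele excludes pure C57BL/6J without naming the other strain, and the deletion does not prove purity.

8. Tabulate genotype by lab and group before pooling, because background can affect outcomes. Use it as a covariate where it varies independently, and otherwise report confounding. Evidence that Nnt itself drives such differences in this line is thin.

9. Predict the blot from the genotype. Carriers should show full-length NNT, and homozygous deletion mice should not. An untyped mouse could give either result.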